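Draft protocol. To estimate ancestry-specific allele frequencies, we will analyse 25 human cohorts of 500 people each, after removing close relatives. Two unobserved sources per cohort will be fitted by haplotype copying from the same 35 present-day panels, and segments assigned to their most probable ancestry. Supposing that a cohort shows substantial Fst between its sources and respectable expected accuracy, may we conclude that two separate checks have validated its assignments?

Comments. Relatedness is the usual concern with frequency estimates, but you already remove close relatives.

I'm more concerned that both checks come from a model that knows its subjects only by proxy. Distance between the subjects doesn't show that the proxies discriminate between them, and a model's confidence presumes that the model is right.

If your panels are about equally related to both sources, segments may be misassigned more often than the expected accuracy implies. You would then publish as validated frequencies that mix the two ancestries.

Source Fst offers little corroboration, since across real populations it can be virtually uncorrelated with expected accuracy, probably because the donors limit resolution. The panel contrast Rst does modestly better and helps to flag overconfidence, though support comes from a single method and dataset. Please add these steps.

1. Exclude fits that assign almost nothing to the minor source.
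2. Estimate Weir–Cockerham Fst (F) from sources a and b to each panel p, with site-specific counts, summing numerators and denominators before dividing.
3. Average [F(a,p) − F(b,p)]² / (0.5 × [F(a,p) + F(b,p)]) over panels to obtain Rst, and rank the cohorts.
4. For the lowest, check whether one panel is closest to both sources.
5. Before releasing their frequencies, simulate admixture with the true sources withheld, and measure how far expected accuracy exceeds true accuracy.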